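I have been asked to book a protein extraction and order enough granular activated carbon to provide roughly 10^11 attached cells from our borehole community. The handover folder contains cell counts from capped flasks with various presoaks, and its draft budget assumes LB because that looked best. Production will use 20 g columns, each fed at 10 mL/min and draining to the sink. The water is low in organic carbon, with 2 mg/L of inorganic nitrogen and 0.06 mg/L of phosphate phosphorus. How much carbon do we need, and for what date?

The counts came from capped flasks, but each production column will see over 14 litres of fresh water a day. A sugar-fed flask stalls when its minerals run out, which flatters LB. If I budget from those counts, I may pick the weaker preload and order the wrong amount.

So my first job is to total the mineral delivery, using concentration × flow × time ÷ dry mass. Eight days gives about 115 L per column, or 5.8 L/g. That is about 12 mg of nitrogen and 0.35 mg of phosphorus per gram. A load of 10 mg of substrate carbon needs around 1.2 mg and 0.26 mg respectively, taking molar C:N:P as 100:10:1 and generously assuming that all of it is eaten. Both are covered. I will plan on sucrose, which stays adsorbed and can yield several times more attached cells than LB under flow.

To prepare a column, I will shake 20 g of dry carbon in 1 L of sterile 0.48 g/L sucrose for 24 hours at room temperature. The drop in dissolved organic carbon concentration, multiplied by volume and divided by dry mass, should approach 10 mg/g. Then I will rinse briefly, pack it and start the borehole water, with no recirculation.

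The order will be 10^11 divided by the cells I can recover per dry gram. A yield around 10^9 per gram would mean about 100 g, but that expectation rests on one groundwater. I will get my own figure from pilot columns with sucrose, LB and no preload, using identical sonication and flow cytometry. One sonication can leave more than half of the cells behind, so I must budget on recovered cells.

I will book the extraction for about day eight of production, adjusting it if pilot samples on either side are higher. Waiting for extra growth would backfire, since the gain disappears by about two months. I should also warn the requester that this young community will have low diversity.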